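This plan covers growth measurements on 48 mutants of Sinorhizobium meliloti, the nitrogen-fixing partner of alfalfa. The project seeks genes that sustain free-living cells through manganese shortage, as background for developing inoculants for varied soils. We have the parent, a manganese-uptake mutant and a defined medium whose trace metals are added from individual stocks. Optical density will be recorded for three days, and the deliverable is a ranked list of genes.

Preculture and screen with manganese, iron and zinc all omitted, then restore each separately. Omitting manganese alone risks false negatives, because even 1 µM iron can rescue a mutant that handles manganese scarcity poorly. Cofactor substitution is a plausible but untested reason. Masking is known from one gene in another species, so our iron condition will test whether it occurs here.

**Medium.** We will Chelex-treat the medium and restore 1 mM MgCl₂ and 100 µM CaCl₂, retaining required vitamins. Precultures will grow in this base overnight, or longer if necessary, before 1:100 dilution.

**Conditions.** Every strain will receive base alone, base with 1 µM manganese, base with 1 µM iron, base with 1 µM zinc, and base with all three.

**Pilot.** We will first run the parent and the uptake mutant, because the parent alone cannot expose masking. This species may barely grow in the base. If so, we will titrate in the smallest supplement of the limiting metal that gives measurable growth and verify that the mutant remains impaired.

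**Scoring.** For each condition, R equals mutant growth divided by parent growth, using blank-corrected optical density before the plateau. Candidates must have R below one in base and closer to one with manganese. We will rank them by that recovery. Rescue by iron will not disqualify a candidate.

**Specificity.** A defect in a base lacking several metals cannot by itself be assigned to manganese. We will rebuild candidate mutations in a strain lacking manganese importers and ask whether the defect worsens, using that importer-deficient strain as the reference. This may also expose weak phenotypes.

**Interpretation.** We will measure cellular manganese alongside a starvation reporter. Normal content with a stronger signal will suggest increased demand rather than impaired uptake. Finally, we will retest hits on different carbon sources and under oxidative stress, since defects can vanish or reverse, and report the conditions supporting each assignment.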